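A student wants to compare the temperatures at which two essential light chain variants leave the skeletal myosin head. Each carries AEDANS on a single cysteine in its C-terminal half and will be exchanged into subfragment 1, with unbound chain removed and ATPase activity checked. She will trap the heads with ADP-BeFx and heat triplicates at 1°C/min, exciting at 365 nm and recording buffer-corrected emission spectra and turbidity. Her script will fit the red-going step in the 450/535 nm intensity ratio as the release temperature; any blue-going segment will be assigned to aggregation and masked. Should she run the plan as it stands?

AEDANS reports on its immediate surroundings, so I first need to know whether a red shift has to mean that the chain has left. Free chain at the outset and damaged heads are reasonably covered by the cleanup and ATPase check. Scattering should be modest this far from the excitation wavelength, at least until the samples become cloudy.

The probe's position bothers me more. The C-terminal half of the light chain could unfold and expose the dye while the chain still clings to the heavy chain. That half also lies near the motor domain, so losing a contact favoured by ADP-BeFx could change the spectrum without any dissociation. Either event could give a clean, reproducible step.

Could release happen without a red step? I think so. A freed chain may keep much the same local fold, or its dye may meet hydrophobic surfaces exposed as the heads denature, shifting the emission blue. ADP-BeFx stabilises the motor domain, but nothing guarantees that it separates release from unfolding and aggregation. The script could therefore discard the very interval in which the chain leaves. Turbidity cannot settle this, because heavy chains can precipitate with or without their light chains, and triplicates would simply repeat the ambiguity.

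I am fairly confident that the assignment rule is unsafe, though I cannot predict which way the dye will shift on release. She should not run the plan unchanged. I would keep the heating experiment but analyse the whole curve unmasked, and calibrate it for each variant by taking aliquots along the same ramp and measuring free labelled chain by rapid clarification and size exclusion. Since chains may rebind on cooling, that gives a lower bound on release. Only a spectral transition that tracks the appearance of free chain should be called an apparent release temperature.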